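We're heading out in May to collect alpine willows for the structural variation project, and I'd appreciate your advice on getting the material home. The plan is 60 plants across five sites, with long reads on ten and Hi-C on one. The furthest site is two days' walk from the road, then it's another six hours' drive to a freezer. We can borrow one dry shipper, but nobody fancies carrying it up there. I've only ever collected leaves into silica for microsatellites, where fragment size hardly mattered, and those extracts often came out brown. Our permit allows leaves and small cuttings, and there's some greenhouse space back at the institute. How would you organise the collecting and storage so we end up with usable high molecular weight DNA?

I'd bring home live cuttings and leave the dry shipper at the road, since willows usually root readily.

- Take several 10 to 15 cm cuttings from each long-read candidate, including spare plants. Bag them in damp paper and keep them cool and shaded.
- Dry leaves from all 60 in silica for short reads.
- At the vehicle, freeze young leaves in the shipper as insurance against failed rooting.

Root the cuttings in moist perlite, then darken new growth for 48 hours to reduce starch. Flash-freeze 1 to 2 g per plant, plus a separate Hi-C portion, and store at −80°C.

Your brown extracts probably contained oxidised phenolics, so use a sorbitol prewash, then CTAB with PVP and mercaptoethanol. Practise on local willow before May, switching to nuclei isolation if purity disappoints.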